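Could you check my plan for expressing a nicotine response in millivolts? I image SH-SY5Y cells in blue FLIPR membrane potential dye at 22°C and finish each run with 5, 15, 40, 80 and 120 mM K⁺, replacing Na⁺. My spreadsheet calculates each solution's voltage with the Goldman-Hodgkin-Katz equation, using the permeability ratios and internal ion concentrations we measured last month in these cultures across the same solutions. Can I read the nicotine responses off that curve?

Your permeability ratios were measured in the cells you are imaging, so yes, use the Goldman-Hodgkin-Katz curve. Such curves mislead when borrowed ratios overstate the Na⁺ and Cl⁻ contributions. That shrinks the calculated voltage span and makes every response look too small. Your measurements already describe how these cells behave, so there is no reason to switch to a K⁺-only Nernst fit or apply a correction.

1. Keep the spreadsheet's voltage for each solution.
2. Subtract background and divide each plateau fluorescence, F, by the baseline in 5 mM K⁺, F0. Plateaus should be read after about 30 seconds, with dye and quencher held constant.
3. Fit ln(F/F0) against voltage to obtain a slope, b, per millivolt.
4. Convert each nicotine response with ΔV = ln(F/F0)/b.

As a routine check, multiply b by 25.4 mV. This gives the magnitude of the dye's apparent charge, for which 0.6–0.7 is a rough guide. Report the results as changes from baseline, remembering that the dye takes seconds to respond and will blunt a brief peak.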